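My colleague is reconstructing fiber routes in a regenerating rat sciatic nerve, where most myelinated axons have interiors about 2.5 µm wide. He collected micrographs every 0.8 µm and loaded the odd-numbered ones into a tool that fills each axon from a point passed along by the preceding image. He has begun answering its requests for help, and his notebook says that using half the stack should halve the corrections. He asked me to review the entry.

The forecast of half as many corrections points in the wrong direction, since he should expect roughly a third more. In axons narrower than about 4 µm, small bends, changing outlines and imperfect alignment readily put the transferred point outside the interior. Doubling the gap more than doubles failures per step, outweighing the shorter stack. He should restore the even-numbered images and trace at 0.8 µm, even for routes alone. The penalty is uncertain for his tissue, but he can check it by totaling stops for identical axons over one short length at both spacings.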